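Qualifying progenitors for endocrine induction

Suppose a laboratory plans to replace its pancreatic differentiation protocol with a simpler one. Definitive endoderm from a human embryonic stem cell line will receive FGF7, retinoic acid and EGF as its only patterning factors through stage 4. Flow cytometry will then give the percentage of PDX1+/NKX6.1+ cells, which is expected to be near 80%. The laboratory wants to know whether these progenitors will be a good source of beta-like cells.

Cells that carry both PDX1 and NKX6.1 can also carry the intestinal marker CDX2. In at least one protocol lacking BMP inhibition, such progenitors are plentiful yet give very few C-peptide+ cells. This recipe also lacks a BMP inhibitor, so even 80% cannot qualify it.

Stain all three markers together at the end of stage 4, using definitive endoderm as the negative control, and calculate:

Co-expression = PDX1+/NKX6.1+/CDX2+ cells ÷ all PDX1+/NKX6.1+ cells

Total CDX2 is no substitute, because productive cultures can express it in NKX6.1-negative cells. The fraction has no established cutoff, so induce a sister well and score NEUROD1 and NKX2.2 after three days.

When high co-expression accompanies poor induction, repeat with 50 ng/mL Noggin throughout stages 2–4. In the protocol known to be affected, this improves endocrine yield, although full rescue should not be expected. Run the unmodified recipe alongside, since Noggin sometimes reduces progenitor formation.

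Low CDX2 does not ensure success either. Carry wells through the whole induction, and adopt the simpler protocol only if its C-peptide+/NKX6.1+ yield meets the laboratory's needs.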